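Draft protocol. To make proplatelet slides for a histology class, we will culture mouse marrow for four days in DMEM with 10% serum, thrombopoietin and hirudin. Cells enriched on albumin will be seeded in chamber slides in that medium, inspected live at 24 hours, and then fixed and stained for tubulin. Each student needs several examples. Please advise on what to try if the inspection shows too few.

Comments. Fragile extensions are often lost in staining, but that cannot explain a shortage seen before fixation.

The draft treats the last day as more of the same culture, although the cells now have different work to do. Conditions that sustain cycling can delay a change of shape that waits on a particular phase. Here that phase is G1, and serum probably shortens the mature cells' stay in it, leaving you with sparse slides from adequate marrow.

Withdrawing serum directly after enrichment can raise the number forming proplatelets, apparently by arresting them in G1. Success varies among labs, so try it before the class depends on it.

1. Keep maturation in 10% serum, with 50 ng/mL thrombopoietin and 100 U/mL hirudin.
2. After the gradient, wash gently without serum and seed at once in warm, serum-free DMEM. Hirudin is now optional.
3. For three independent preparations, seed matching chambers in complete medium, with the same thrombopoietin. Save these for teaching too, since starvation makes tips smaller and more numerous.
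4. At 24 hours, check viability and count cells with beaded extensions per chamber. Make the class set in whichever medium gives more.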